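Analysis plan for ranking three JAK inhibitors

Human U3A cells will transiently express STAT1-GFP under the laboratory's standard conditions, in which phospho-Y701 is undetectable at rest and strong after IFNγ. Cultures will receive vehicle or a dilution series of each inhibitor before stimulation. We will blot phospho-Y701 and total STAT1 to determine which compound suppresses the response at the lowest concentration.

The construct has no detectable Y701 phosphorylation at rest and responds strongly to IFNγ under the very conditions to be used. That is what a STAT1 reporter must do to reveal inhibition.

Transfected STAT1 becomes misleading when it is already substantially phosphorylated before stimulation and gains little afterward, as can happen with Flag-STAT1α in mouse embryonic fibroblasts. Lost signaling can then go unnoticed. Our baseline excludes that problem, so receptor-knockout controls and changes to expression are unnecessary.

Each blot will carry the usual unstimulated and IFNγ-stimulated vehicle samples, with exposures in the linear range. For each lane, R will be phospho-Y701 divided by total STAT1-GFP. The percentage response remaining will be 100 × (R of the sample − R of unstimulated vehicle) / (R of stimulated vehicle − R of unstimulated vehicle).

We will fit that percentage against log concentration for each independent transfection, interpret declining signal as pathway inhibition, and rank the compounds by IC50.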